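Test enhancer flanks by substitution as well as deletion

In a minimal-promoter reporter, the 85 bp C. elegans twk-16 enhancer specifically labels the DVA neuron. Deleting its 17 bp and 15 bp flanks leaves a 53 bp core that still labels DVA, though dimly and about half as often, along with many other neurons. Yet substituting either or both flanks at constant length abolishes expression. If you simply trim an enhancer to a core that still labels your target, you can therefore dismiss sequence that the intact element needs.

The cause isn't established. The flanks may supply inputs that the full element requires, while the bare core has a differently controlled activity. Alternatively, the core may work only because trimming brings it closer to the promoter or creates a new vector junction.

Either way, test flanks by substitution as well as deletion, because this reveals dependence that deletion alone misses.

First, choose a reference. A workable choice is the shortest fragment that keeps specificity, which may extend beyond the conserved block. Next, build the bare core and three full-length variants, replacing the upstream flank, the downstream flank and both. Match the lengths exactly, which means 17 bp upstream and 15 bp downstream for twk-16. Then compare each with the reference, scoring the target and other cells separately.

For a smaller check on another enhancer, compare the intact element, the bare core and a double substitution preserving length and base composition, in identical vectors. Score target and off-target labeling frequency in at least three lines each, chosen by transformation marker alone. Count only differences exceeding line-to-line variation. If all match, use the core in that reporter. If both changes impair labeling or specificity alike, keep the flanks. If core and substitution disagree, don't call the flanks dispensable. This detects the problem without explaining it.

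The disagreement is known for one enhancer, with one promoter and one replacement per flank. Whether it extends to other enhancers or the endogenous locus isn't established. Even within twk-16, the two tests can agree, since partial flank deletion to 73 bp also silences the reporter.

Trimming alone is right when you want a compact marker and the fragment keeps both labeling frequency and specificity, as the 85 bp element does. It also suffices when specificity is unnecessary and the core reliably labels the cells you need. In both cases, keep the promoter, spacing, junctions and orientation exactly as tested. The twk-16 core, for example, loses DVA expression when reversed. If your aim is instead to learn which sequences the enhancer needs, substitute the flanks before calling them dispensable, and map within the intact element whenever the results differ.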